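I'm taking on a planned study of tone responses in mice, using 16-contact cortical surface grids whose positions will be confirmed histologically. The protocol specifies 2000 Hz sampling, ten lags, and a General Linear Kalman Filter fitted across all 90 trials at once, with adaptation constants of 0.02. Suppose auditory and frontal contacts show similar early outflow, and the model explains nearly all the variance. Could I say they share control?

Misplaced grids would be everyone's first objection, but histology will settle that. I'm less comfortable that the tie would come from thousands of coefficients being adjusted at speed. Under those conditions random fluctuations get written into the estimates, and truly unequal things can become indistinguishable.

Our ten lags provide the thousands, and the all-trial fit provides the speed. Frontal contacts could gain fictitious outflow, and I would promote a follower to a partner. Such settings conceal the driver in rat EEG. For mouse surface grids, I have only a well-founded suspicion.

So I couldn't claim shared control. A joint fit at this rate and these constants may overfit away a real lead, and explained variance wouldn't expose it. I'll fit the 90 epochs independently at 2000 Hz, with ten lags and constants of 0.02–0.05, and average their squared partial directed coherence, allowing for later peaks. Then I'll bootstrap the auditory-minus-frontal outflow across mice. A 95% interval above zero, stable over nearby settings, would point to the joint fit as the source of the tie.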